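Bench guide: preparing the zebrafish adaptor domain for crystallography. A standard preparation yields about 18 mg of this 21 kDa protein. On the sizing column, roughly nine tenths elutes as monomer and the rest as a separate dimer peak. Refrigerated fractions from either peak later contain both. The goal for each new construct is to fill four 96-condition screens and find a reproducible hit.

1. Keep half the batch concentrated at 4 °C, because a few days can turn scarce dimer into the larger peak. Separate and screen the rest now.
2. Measure the dimer's share of the peak area daily, since constructs may equilibrate at different rates.
3. Repeat size exclusion at the plateau, or sooner if aggregation begins, to harvest the accumulated dimer.
4. Plate each pool immediately without merging them. Possibly only one will crystallize, and standing lets it revert to a mixture.
5. Use matching screens, because the evidence is too sparse to predict which form will work.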